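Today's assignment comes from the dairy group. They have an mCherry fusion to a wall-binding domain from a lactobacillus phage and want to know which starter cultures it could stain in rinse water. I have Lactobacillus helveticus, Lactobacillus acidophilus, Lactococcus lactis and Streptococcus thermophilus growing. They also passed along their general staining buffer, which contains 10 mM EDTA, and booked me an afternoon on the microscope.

All four are Gram-positive, so it is tempting to call the EDTA irrelevant, with no outer membrane to open. Yet chelation can also disturb S-layers, and some lactobacilli carry one. I don't know where this domain's ligand sits. If it comes away with the outer coat, I would reject a starter that stains perfectly well in its natural state.

Each culture needs two tubes, identical except that one omits EDTA. That includes the cocci, although I doubt they bind. I'll wash twice after staining and check fluorescence against phase contrast, since glowing debris doesn't count. I also need free mCherry and a binding-site mutant that I have confirmed leaves the phage's host unlabeled.

Specific signal in the EDTA-free tube puts a starter on the list, whatever its partner shows. Signal only with EDTA suggests hidden sites, and two dark tubes mean no detectable binding to that strain. This concern comes from limited work on an SLH domain and may not apply to ours, but four extra tubes will tell me.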